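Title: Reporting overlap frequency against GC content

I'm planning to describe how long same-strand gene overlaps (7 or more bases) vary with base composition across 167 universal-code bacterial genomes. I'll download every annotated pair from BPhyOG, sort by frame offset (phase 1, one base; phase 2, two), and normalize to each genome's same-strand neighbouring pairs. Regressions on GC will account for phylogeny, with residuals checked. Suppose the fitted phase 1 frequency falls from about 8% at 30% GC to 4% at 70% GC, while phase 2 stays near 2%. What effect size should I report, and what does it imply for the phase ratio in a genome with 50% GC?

I'll trace an overlap from sequence to final frequency. It first has to be annotated, and spurious genes, pseudogenes or start codons placed too far upstream could all create false pairs. How many would I need? To erase the trend, about half the phase 1 overlaps at 30% GC would have to be false, with almost none false at 70%. Yet spurious long reading frames and overextended starts arise more readily at high GC, where stop codons are scarce. That would tend to flatten the decline. Erasing the phase difference at mid-range GC would take about two thirds of phase 1 calls being wrong while phase 2 was spared. Errors could shift the levels, but I doubt they approach that scale.

Next, the pair passes the length filter and is assigned a phase. The common one-base and four-base overlaps are deliberately left behind, so my result applies only to long overlaps. The rest are divided by same-strand neighbouring pairs, which accounts for gene number and strand bias. Could that denominator create the trend? A simple dilution would halve both phases, whereas phase 2 stays flat, and the denominator cancels from their ratio anyway. The pattern is also plausible, since codon composition affects how often potential starts occur in each shifted frame.

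I would report a phase 1 decline of about 1 percentage point per 10 percentage points of GC, with its phylogenetically adjusted confidence interval. That is a 4-point fall, or a halving, between 30% and 70% GC, against a phase 2 slope near zero. At 50% GC, a linear fit gives 6% versus 2%, so the expected phase 1 to phase 2 ratio is about 3:1, between 4:1 and 2:1 at the extremes. A log or logit fit would give roughly 2.8:1, which leaves the conclusion unchanged.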